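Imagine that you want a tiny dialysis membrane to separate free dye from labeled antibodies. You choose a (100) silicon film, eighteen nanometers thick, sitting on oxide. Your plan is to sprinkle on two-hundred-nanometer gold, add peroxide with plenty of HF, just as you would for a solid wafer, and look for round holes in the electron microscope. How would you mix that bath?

Watch the peroxide, because plenty of HF won't save you. Even in nineteen molar acid, 155 millimolar peroxide has the gold skating sideways, cutting thin slits up to micrometers long. Come down to about twenty millimolar at that same acid strength and you get round pores, some with leftover tracks. My bet is that the gold now drops off when it hits the oxide.

A small splash can kill you, so use full HF protection. Then mix fresh water, 49% HF and 30% peroxide, 160 to 320 to one by volume, and etch for a minute.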